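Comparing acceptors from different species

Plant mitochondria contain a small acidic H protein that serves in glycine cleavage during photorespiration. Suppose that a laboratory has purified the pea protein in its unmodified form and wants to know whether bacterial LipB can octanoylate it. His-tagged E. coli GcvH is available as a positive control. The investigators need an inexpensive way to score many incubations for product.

SDS-PAGE deserves an early test. A gain of 126 Da appears too small to resolve, but that argument assumes that mobility follows mass, which is unreliable for small acidic proteins that bind SDS weakly. The E. coli control moves visibly faster once octanoylated, and at 12% acrylamide its two forms separate better on SDS gels than on native gels.

The mechanism is unsettled, so the pea protein cannot be assumed to behave alike. Prepare modified and unmodified standards, and verify them by intact mass. Run them singly and mixed on both gel types, then choose whichever resolves the mixture. If neither does, turn to reversed-phase HPLC or mass spectrometry.

For the SDS assay, stop each incubation in loading buffer at 1× final and include a lane without enzyme. Score the lower band as product for E. coli GcvH, and let the standards assign the pea bands. The fraction converted is product intensity divided by the combined product and apo intensities. Calibrate this ratio against known mixtures before reporting it.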